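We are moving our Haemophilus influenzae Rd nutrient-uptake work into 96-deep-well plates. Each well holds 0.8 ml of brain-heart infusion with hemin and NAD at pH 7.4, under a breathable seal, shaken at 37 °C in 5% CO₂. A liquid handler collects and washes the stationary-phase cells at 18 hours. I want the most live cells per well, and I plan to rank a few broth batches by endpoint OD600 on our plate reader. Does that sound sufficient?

I would use those wells to vary the starting pH, and rank them by colony counts. The plate reader sees dead cells as well as living ones. In wells, just as in tubes, this organism acidifies the broth and then sits in it until collection. It tolerates a surprisingly alkaline start, and pH 9.0 can leave around four times as many live cells at 18 hours as near-neutral broth.

Autoclave and cool one batch, split it, and set the portions to 7.5, 8.5 and 9.0 with 1 M NaOH. Filter each, then add hemin to 10 µg/ml and NAD to 2 µg/ml as you load the plate. Avoid storing filled plates, because alkali degrades NAD.

Spread each condition across edge and inner wells with equal inocula. When the robot would normally collect, measure the pH and plate dilutions. Multiply colonies by the dilution factor and divide by the milliliters plated. Take the condition that counts highest over three separate days.

Aeration differs in deep wells, so the gain there is uncertain. Check that uptake by the washed cells is unaffected before switching.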